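Anything compared only with its absence collects credit for all that comes with it. Two things I've been reading about make this concrete.

Acid and base fed into a shallow well to control a surfactant create vortices that look like surface-tension flow. Leave out a surfactant precursor while keeping the feeds, and the vortices persist, perhaps driven by buoyancy.

In a luminescence assay for tagged protein inside delivery particles, particles with no tag can also give light, possibly by weakly activating the detection enzyme. A particle-free blank therefore inflates the estimate. Both problems need a control that keeps the accompaniment and loses the feature.

Now for my own job.

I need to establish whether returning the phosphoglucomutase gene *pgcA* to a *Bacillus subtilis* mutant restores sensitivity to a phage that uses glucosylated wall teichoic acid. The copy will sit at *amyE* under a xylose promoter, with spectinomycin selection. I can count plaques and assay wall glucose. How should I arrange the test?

Expression won't arrive alone here either. Xylose is my equivalent of the feeds or the particles, and if it eases the defect, I'll overstate what the gene does.

A sugar inducer can do that: arabinose restores some phage infections in an *Erwinia* phosphoglucomutase mutant, without an evident pathway or restored bulk polysaccharide. For xylose in *Bacillus* it's only a suspicion, but my wall assay can't settle it, since a little receptor may suffice.

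I'll integrate the empty cassette into the mutant and titer phage on that strain, the complemented strain and the wild type, with and without the same xylose dose. Only sensitivity above the induced empty-cassette strain will count. If xylose rescues both equally, I'll switch to the native promoter.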